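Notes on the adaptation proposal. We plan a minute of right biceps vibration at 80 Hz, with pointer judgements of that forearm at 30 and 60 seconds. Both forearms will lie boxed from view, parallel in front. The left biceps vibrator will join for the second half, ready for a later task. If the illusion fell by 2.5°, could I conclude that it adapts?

Time isn't the only thing separating my readings, because the neighbouring limb's input changes too. A sensation judged partly against a reference can fade simply because the reference catches up.

That is probably what happens as the left spindles begin signalling stretch. The right arm would feel less extended, and I might label this adaptation when none had occurred.

So I couldn't conclude it. Pointing to one forearm doesn't keep the other out of the judgement. When they're parallel, vibrating the second biceps reduces the illusion by roughly 2–3°, enough to explain the entire drop.

I'll have the left forearm rotated about 90° outward at the same elevation, where little of that influence remains. I'll also randomise runs with and without left vibration, at least three of each, and assess adaptation from those in which it stays off.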